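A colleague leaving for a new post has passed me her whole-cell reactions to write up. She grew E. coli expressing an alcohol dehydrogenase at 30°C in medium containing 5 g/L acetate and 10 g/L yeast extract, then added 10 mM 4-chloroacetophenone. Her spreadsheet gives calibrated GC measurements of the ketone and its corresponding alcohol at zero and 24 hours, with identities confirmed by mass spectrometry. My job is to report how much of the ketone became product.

Seeing acetate next to that much yeast extract makes me ask whether the broth could have supplied the product. It certainly could if she were making acetoin or butanediol from acetate. Those come from pyruvate, which the extract also provides, so healthy cultures may convert hardly any acetate into them. For that job I would use defined medium with vitamins and an initial 0.9 g/L or so of aspartate, and subtract a control lacking acetate.

Her product, though, is a chlorinated aromatic alcohol. E. coli cannot build it from yeast extract or acetate, so its carbon skeleton must come from the added ketone. The nutrients supply cells and reducing power, and I am claiming no yield on them. Rich medium is fine for this purpose.

I will therefore use the standard formula, percent yield = 100 × moles of alcohol formed / moles of ketone supplied. I will also add residual ketone to alcohol to check recovery, since evaporation or incomplete extraction can lose material. Then I can write up her measurements as they stand.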